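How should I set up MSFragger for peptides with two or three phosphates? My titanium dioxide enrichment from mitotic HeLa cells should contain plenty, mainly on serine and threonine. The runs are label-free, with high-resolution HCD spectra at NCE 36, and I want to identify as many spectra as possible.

Turn off variable phosphorylation entirely. In labile mode, enter offsets of 0, 79.96633, 159.93266 and 239.89899 on S/T/Y, with delta mass localization and a −18.01056 fragment remainder. At your energy the phosphates mostly fall off, so their total mass is enough to find the sequence, however they were arranged.

Keeping variable phosphate alongside the offsets adds candidates with little fragment support. Dropping it should bring around 15% more matches, or a few percent for TMT samples. The combined search only catches up near NCE 25. Place the sites afterward with PTMProphet in lability mode.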